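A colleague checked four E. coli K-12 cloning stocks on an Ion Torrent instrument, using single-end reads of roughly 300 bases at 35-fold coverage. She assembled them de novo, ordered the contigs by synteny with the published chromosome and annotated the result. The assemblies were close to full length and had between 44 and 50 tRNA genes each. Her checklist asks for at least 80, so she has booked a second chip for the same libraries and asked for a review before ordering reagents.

She should hold the order, because another chip will supply reads that are equally unable to span the repeats. With short unpaired reads, losing about half the tRNAs is unsurprising. Contig-breaking tandem arrays tend to drop out altogether, without leaving even one copy, and most rRNA operon tRNAs go with them. She should subtract every gene at those loci from the reference count, then calibrate that estimate on trusted assemblies from her own pipeline. If alignment places the absences at shared repeat breaks, these counts give no reason to resequence.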